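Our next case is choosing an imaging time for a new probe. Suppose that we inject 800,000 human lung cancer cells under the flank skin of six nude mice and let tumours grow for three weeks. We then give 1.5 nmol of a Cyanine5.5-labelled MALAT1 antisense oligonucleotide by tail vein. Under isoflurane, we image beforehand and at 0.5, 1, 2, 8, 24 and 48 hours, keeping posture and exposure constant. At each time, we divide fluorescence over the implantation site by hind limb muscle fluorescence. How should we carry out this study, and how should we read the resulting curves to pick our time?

A tumour-to-muscle ratio comes most naturally from radiotracer work, where tissue depth matters relatively little. With fluorescence, it relies on both regions being optically comparable. A superficial tumour and hind limb in a nude mouse meet that condition reasonably well.

The earlier injection could create contrast through inflammation, but it would have to leave vessels leaky for three weeks. A needle track heals within days, so this should be negligible beside an established tumour. The flank position matters slightly more, because kidney, liver or gut fluorescence can spill into the region. That could shift the apparent peak if the tumour overlies those organs, but a tumour placed well clear should dominate its own region. The opposite flank provides a check in the same images.

The study can proceed as planned. Use low-fluorescence chow, keep the mice warm, avoid saturated pixels, and draw consistent regions away from the kidneys and bladder. Plot baseline-subtracted tumour and muscle signals alongside each animal's ratio. Contrast should rise as background clears, then plateau or fall. Choose the earliest time near the maximum ratio at which tumour signal remains strong, discounting late ratios inflated by near-zero muscle values. This identifies the imaging window, while MALAT1 specificity remains a separate question.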